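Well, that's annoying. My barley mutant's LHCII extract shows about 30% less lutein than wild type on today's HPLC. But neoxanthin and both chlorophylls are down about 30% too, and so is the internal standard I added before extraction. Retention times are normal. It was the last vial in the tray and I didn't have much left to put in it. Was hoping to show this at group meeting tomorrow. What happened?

Most likely the autosampler drew a short injection from the nearly empty vial. Everything, including the internal standard, fell by the same amount, so this run gives no sign of a specific lutein loss.

You can probably still show it tomorrow:

1. Divide each pigment's area by the internal standard area in the same run, then compare with wild type. The 30% difference should essentially disappear.
2. Plot lutein and neoxanthin per 100 chlorophylls, using your usual response factors. These ratios don't depend on injection volume, provided the peaks remain well above the noise.
3. If any extract remains, spin it, transfer it to a low-volume insert and reinject alongside wild type. Aim for at least 50 microlitres with no bubble in the tip. If you need to dilute it to get there, allow for that when comparing areas.

Recovered areas would confirm a short injection. If they stay low with a properly filled vial, you probably lost some extract or overdiluted it during preparation, which the internal standard also corrects for. If wild type is now low too, check the injector with a standard.

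For the meeting, I'd say that lutein per chlorophyll looks like wild type in this one preliminary sample, with replicates to follow.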